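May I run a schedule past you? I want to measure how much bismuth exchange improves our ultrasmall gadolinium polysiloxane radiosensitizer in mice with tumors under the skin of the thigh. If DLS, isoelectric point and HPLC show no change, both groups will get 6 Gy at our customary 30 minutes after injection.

A quick comparison could credit bismuth with a difference caused by timing. Such exchanged particles can pass all three checks yet circulate longer in mice and remain in tumor for a day rather than hours.

Dose both intravenously at equal mass. Measure blood, tumor and organ metals by ICP-MS at 1, 4 and 24 hours and 7 days, with three mice per particle per time and uninjected controls. Irradiate the parent at its tumor peak. Expect the derivative to linger, and treat when its curves show cleared blood and high tumor levels, starting from 24 hours.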